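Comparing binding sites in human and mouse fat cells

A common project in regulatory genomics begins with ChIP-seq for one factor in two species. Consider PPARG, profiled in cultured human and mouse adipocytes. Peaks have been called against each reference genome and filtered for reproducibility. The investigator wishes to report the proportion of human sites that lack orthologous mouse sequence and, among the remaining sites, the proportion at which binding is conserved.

No single whole-genome alignment captures all the orthologous sequence between species this distant. Pipelines differ in how they anchor and filter matches, and two with equal coverage may omit different regions. Treating liftOver failures as non-alignable therefore inflates that class, even at permissive settings. The decisive precaution is to assign a peak to it only after two independent sources have failed.

1. Assemble the resources. Pairwise chains and the Ensembl EPO mammalian alignment are a suitable pair. Avoid a multispecies alignment derived from the chosen chains, and reconcile assembly versions before starting.
2. Map the human peaks with liftOver, specifying -minMatch=0.1.
3. Extract each peak from the multispecies alignment. Score it as placed if any of its bases is aligned to a mouse base, disregarding gaps.
4. Take the union. The non-alignable fraction equals 1 − (A + B − C)/N, where A and B are the numbers placed by each source, C is the number common to both, and N is the total. Describe these peaks as not alignable by either method.
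5. Intersect the placed regions with the mouse PPARG peaks. Overlapping sites are conserved, and the rest form a separate class of alignable but unbound sites.
6. Validate the union, which accumulates spurious alignments along with true ones. Tally shared, single-source and unplaced peaks, compare coordinates for the shared ones, and review flanking gene order for a selection of rescues. Repeat later analyses with a more demanding aligned-base criterion.

The second source may remove about half of the apparently non-alignable class. This approximation rests on narrow evidence and must not be used as a correction factor. The tally in step 6 supplies the value for the data at hand. Where no second source exists, label the failures "not mapped by liftOver" and state that their percentage probably overestimates non-alignable sequence.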